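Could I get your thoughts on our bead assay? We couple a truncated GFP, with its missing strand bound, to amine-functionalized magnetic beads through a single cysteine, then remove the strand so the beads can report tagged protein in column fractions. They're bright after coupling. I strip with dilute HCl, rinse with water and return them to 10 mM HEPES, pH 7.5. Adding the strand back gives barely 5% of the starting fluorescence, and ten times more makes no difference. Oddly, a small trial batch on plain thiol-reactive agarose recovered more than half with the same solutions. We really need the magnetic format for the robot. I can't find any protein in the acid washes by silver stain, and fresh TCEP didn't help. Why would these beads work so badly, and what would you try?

My best bet is that the stripped GFP sticks to the bead surface and can't refold or rebind. Leftover amines make the beads positive, negative residues around the empty pocket may bind them, and 10 mM HEPES barely screens the attraction. Agarose is neutral and hydrophilic, which would explain its better recovery.

Start with fresh beads, strip in 50 mM glycine, pH 2.2, and go straight into 100 mM HEPES, pH 8, skipping the water. That also removes any acid held by the amines. Compare no additive, NaCl, 0.05% Tween 20 and both, each with and without strand. Put the salt in both stripping and refolding buffers, dropping to 0.5 M when you add strand. You may need 1 to 1.25 M, but the window for your beads is uncertain, so test 0.5 to 1.5 M. Choose the best ratio with and without strand, since too much salt can raise background.

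If salt helps, cap the spare amines with sulfo-NHS acetate after attaching the crosslinker and before adding protein. If Tween helps, the sticking is hydrophobic, so use a PEG linker and cap with NHS-PEG. If neither does, couple five to ten times less protein, since crowded neighbors can aggregate.

Less likely, HCl is leaching iron from the cores and harming the protein. Stripping with 6 M guanidine at neutral pH avoids that and may also rescue your dark beads.

The fallback I'd order now is magnetic agarose with the same thiol chemistry as your trial, which keeps the surface that worked and should suit the robot. Compare signals at equal bead amounts, because magnetic beads absorb and scatter light.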